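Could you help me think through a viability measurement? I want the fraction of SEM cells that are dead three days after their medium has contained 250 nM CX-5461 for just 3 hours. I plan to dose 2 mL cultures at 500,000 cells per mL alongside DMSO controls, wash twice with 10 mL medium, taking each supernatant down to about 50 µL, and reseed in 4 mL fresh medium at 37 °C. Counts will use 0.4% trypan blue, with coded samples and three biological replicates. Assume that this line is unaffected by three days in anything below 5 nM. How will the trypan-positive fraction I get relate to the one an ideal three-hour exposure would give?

I start with what trypan blue reports: the share of still recognizable cells whose membranes leak at the moment of counting. It cannot tell me when the responsible drug acted. If a brief pulse did nothing lasting, I would expect DMSO-like staining, unless enough drug survived the washes to keep acting for three days.

Could that much survive? Taking the culture down to 50 µL and adding 10 mL dilutes it about 200-fold, the second wash gives another 200-fold, and reseeding in 4 mL gives 80-fold. Together that is about three million-fold, leaving roughly 0.08 pM, some 60,000 times below your 5 nM limit. Even leaving 200 µL each time would give only about 5 pM. Liquid carryover cannot plausibly matter.

I also wonder about drug held in the cells and released later. Reaching 5 nM in 4 mL takes 20 pmol, or 4% of the entire dose. A million cells occupy roughly a microlitre or less, so they would have to hold about a hundred times the dosing concentration through both washes and then release nearly all of it. Some retention is plausible for a DNA-binding compound, but that is a demanding combination. Besides, cells would also carry bound drug out of an ideal exposure ended by instantly replacing the medium, so this is not a washing error.

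Finally, dead cells can disintegrate while survivors divide, which makes the stained fraction smaller than cumulative death. That would happen equally after an ideal pulse, so it leaves your comparison intact.

I therefore expect essentially the same trypan-positive fraction as an ideal three-hour exposure would give. Your washes are ample, and any excess over DMSO can be read as a lasting consequence of the pulse, reported as the fraction nonviable on day three.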